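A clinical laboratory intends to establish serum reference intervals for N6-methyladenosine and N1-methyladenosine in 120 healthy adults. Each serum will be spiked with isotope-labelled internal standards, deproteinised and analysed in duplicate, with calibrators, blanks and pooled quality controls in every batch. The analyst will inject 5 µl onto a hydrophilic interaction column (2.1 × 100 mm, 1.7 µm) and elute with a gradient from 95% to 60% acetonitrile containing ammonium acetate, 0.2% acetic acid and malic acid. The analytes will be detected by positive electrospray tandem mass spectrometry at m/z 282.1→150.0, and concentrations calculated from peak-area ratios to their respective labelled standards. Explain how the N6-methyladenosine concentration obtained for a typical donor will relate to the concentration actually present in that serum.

If your N6-methyladenosine (m6A) results proved wrong despite good controls, I would look first at N1-methyladenosine (m1A), which shares the transition and is considerably more abundant in serum.

Co-elution would let it masquerade as m6A. However, m1A is positively charged in your mobile phase and is retained much more strongly on a hydrophilic interaction column than the largely neutral m6A. They should separate comfortably, and individual standards would reveal any overlap.

The less visible route is Dimroth rearrangement of m1A into real m6A before injection. Labelled m6A would not correct for that, blanks would stay clean, and a pool could give a reproducibly inflated value. With an m1A excess of very roughly twentyfold, 1% conversion would add about 20%, so the possibility deserves attention. But the reaction is driven by alkali and heat, and your procedure specifies neither. Ordinary cold deproteinisation and minutes in an acetic acid mobile phase should give conversion well below that level. You would need something extra, such as serum standing warm and uncapped while its pH rises, or an extract dried hot or with ammonia. Spiking serum with m1A alone during validation would show whether your handling generates any m6A.

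For a typical donor, with serum separated promptly and kept cold, I would expect the reported m6A to match the true free concentration within ordinary analytical error, roughly 10–15%. The column distinguishes the isomers, and the labelled standard corrects for recovery and ion suppression, so the values should be suitable for your reference interval.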